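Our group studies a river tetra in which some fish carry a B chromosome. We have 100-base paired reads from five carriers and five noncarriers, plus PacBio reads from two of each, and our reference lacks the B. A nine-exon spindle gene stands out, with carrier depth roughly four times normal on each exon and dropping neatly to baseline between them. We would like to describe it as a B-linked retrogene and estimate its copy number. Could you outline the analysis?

Peaks like yours form when reads from the B are forced onto the related gene in the reference and only the exonic ones find a match. That happens if the B copies have no introns. It also happens if they are complete but their introns have diverged too far for 100-base reads to align. Conservation can fall steeply near splice sites, so neat edges do not establish a retrogene.

Start with dosage. Normalise each fish to its genome-wide mean, and divide carrier by noncarrier depth for exons and introns separately. If the gene is normally single-copy and diploid, an exon ratio R implies about 2R − 2 extra copies, so a ratio of four means about six. Make sure weak noncarrier coverage is not exaggerating it.

The PacBio reads matter most. Map both groups with a genomic aligner. If the valleys between exons fill in for carriers and are much richer in variants than the exons, you have complete duplicates. That would suggest old copies whose exons experienced purifying selection, though it would not prove that they work.

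Whatever you see, follow with splice-aware alignment in GMAP, supplying candidate reads together with clipped and unmapped ones. NGM-LR and BLASR at standard settings can show no excess for a real retrocopy. Reads passing directly between exons would support your proposal. Run this separately, because most ordinary genomic reads may go unmapped.

In fish without long reads, search for exon-exon junctions unique to carriers. Assemble the clipped tails and unmapped mates of exonic reads, and ask whether they lead into the neighbouring exon or divergent intronic sequence. Clipping itself favours neither. These checks are logical, but less established than comparing read types.

Name a structure only if it explains all alignments and repeats across carriers, since nobody has measured how often either mistake occurs. Otherwise, publish the exon amplification and state both possible structures.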